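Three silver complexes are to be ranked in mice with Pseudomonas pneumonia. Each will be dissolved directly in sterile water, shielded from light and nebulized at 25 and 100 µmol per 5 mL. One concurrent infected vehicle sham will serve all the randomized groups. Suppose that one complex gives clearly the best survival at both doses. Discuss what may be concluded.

Model answer: Several treatments share one vehicle and one control. Such designs can mislead when the vehicle includes an active cosolvent whose effect varies with drug or dose. Thus 10% DMSO, for unknown reasons, seems to deprive water-soluble silver complexes of most of their high-dose benefit, and can scramble a ranking despite being given to every group.

That problem requires a cosolvent, and here there is none. All three complexes are already in water, the appropriate vehicle for soluble compounds, so the single sham matches every arm. Subtract its survival from each group's, give confidence intervals, and conclude that the leading complex is the most effective at these doses in this model.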